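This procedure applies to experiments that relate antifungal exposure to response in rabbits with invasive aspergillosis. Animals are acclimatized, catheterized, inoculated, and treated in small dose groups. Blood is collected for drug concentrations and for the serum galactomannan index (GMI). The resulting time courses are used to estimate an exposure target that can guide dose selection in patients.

**Read each rabbit's baseline GMI before allocating or inoculating it.** Some uninfected rabbits are persistently positive. They resemble nonresponders, and a single assay run at the end reveals them too late for replacement.

1. Plan reserves so that groups stay full. Enrolling N requires screening N/(1 − p) on average when a fraction p fail, so losing a third means screening half as many again, plus a margin. Prevalence, cause, and the benefit of screening are not well established. Test a first batch before ordering heavily.
2. Assay during acclimatization, which spares ineligible animals surgery. Set the cutoff beforehand, beginning with the clinical value of 0.5 and verifying it in uninfected rabbits. Confirm positives on new blood and replace those that persist.
3. Assay again within the day before inoculation, since status may change. Hold randomization until the results arrive. If any are positive, test feed, bedding, fluids, and antibiotics as possible sources.
4. Bleed before the first dose, every one to two days, and at euthanasia. These sera may be batched and blinded because they do not determine eligibility. Never exclude for positivity that begins after inoculation.
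5. If a baseline-positive animal was dosed, remove its GMI data, blind to treatment, and list exclusions by group. Inclusion understates efficacy, and subtraction is unreliable, particularly near saturation. Keep its pharmacokinetic data. Survival, culture, and histology are not directly affected.
6. Estimate individual exposure, final GMI, and area under the GMI curve with a linked pharmacokinetic-pharmacodynamic model. Fit both responses to E = E0 − Emax × X^H/(X50^H + X^H), with untreated response E0, maximal reduction Emax, exposure X, half-maximal exposure X50, and slope H. Select X by dose fractionation, and benchmark against a licensed drug at human exposures for clinical relevance.
7. Verify that controls begin low and climb. Review baseline and lung findings before calling a high plateau failure, and refit with excluded animals restored to show their influence.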